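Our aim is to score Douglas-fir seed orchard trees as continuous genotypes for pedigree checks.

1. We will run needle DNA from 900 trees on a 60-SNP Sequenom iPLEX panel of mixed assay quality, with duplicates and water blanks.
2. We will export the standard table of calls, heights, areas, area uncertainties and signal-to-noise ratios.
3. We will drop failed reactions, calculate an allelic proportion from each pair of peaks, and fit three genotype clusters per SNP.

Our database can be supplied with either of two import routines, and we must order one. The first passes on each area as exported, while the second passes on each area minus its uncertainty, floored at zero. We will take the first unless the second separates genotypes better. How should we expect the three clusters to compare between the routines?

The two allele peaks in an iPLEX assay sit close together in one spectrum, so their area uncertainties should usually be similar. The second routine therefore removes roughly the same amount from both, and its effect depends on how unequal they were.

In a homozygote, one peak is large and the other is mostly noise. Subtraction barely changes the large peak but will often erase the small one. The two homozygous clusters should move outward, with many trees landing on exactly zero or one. Would that help tell genotypes apart? It depends on why the homozygotes were scattered. For illustration, a spurious area of 2 gives a proportion of 0.95 beside a true peak of 40, but 0.80 beside a peak of 8. Trees of one genotype thus trail toward the middle as their reactions weaken, and fitting a cluster mean cannot absorb an offset that differs among trees. Subtracting an uncertainty of 2 returns both to one.

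Heterozygotes have two real peaks and should move much less. Areas of 24 and 16 go from 0.60 to 0.61, and even 6 and 4 reach only 0.67. The gap between the weak homozygote and weak heterozygote grows from 0.20 to 0.33.

Provided spurious areas are comparable to their uncertainties, expect tighter homozygote clusters and a largely unchanged middle cluster, with the least gain in clean assays. Order the second routine. Use the duplicates to check skewed assays for erased real peaks, and set a minimum cluster variance so that identical values cannot collapse the fit.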